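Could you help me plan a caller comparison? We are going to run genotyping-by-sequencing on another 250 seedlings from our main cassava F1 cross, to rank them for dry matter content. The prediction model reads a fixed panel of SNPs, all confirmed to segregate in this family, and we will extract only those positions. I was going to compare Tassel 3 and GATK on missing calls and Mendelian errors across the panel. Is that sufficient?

Yes, it is. A comparison like yours falls short when the output includes newly discovered SNPs with no segregation filter. In that setting, Tassel 3 can call about 30 times more spurious SNPs in a cassava family than GATK 3.4, at positions that appear not to vary at all. Every position on your panel is known to segregate, so none of those sites will be analysed.

Here is how I would proceed.

1. Give both callers the same reads, including the parents', and remove any seedlings unrelated to the cross.
2. Extract the panel and filter at several genotype quality cutoffs, since the same number means different things in each program.
3. At each cutoff, record how many genotypes remain and how many are impossible given the parents.
4. Compare error counts where the numbers of retained genotypes are about equal.

Expect the two to be close in accuracy at these markers. Use the one that fills your panel with fewer errors, and if they tie, keep the pipeline you already know.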